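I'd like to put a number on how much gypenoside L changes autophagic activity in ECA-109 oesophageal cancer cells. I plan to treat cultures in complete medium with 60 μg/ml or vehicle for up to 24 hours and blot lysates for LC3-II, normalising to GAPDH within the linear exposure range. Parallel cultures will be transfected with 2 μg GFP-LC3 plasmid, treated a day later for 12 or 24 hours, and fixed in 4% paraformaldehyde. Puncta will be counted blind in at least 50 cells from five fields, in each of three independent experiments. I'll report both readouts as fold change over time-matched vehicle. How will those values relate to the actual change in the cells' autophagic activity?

Let's draw autophagosomes as a pool, with formation flowing in and lysosomal degradation flowing out. Autophagic activity is the flow, but LC3-II and GFP-LC3 puncta both measure the pool. If we triple formation, we get roughly three times the signal. If we instead slow clearance to a third, we get the same signal with no extra degradation. Agreement between our readouts cannot separate these cases.

Is blocked clearance a serious prospect here? Gypenoside L is a saponin, a class that interacts with membrane sterols and can disturb lysosomes, and we are applying tens of micromolar for up to a day. Autophagosomes normally turn over in roughly an hour or less, so even a partial block has time to produce a severalfold build-up. If lysosomal pH rises, GFP that would normally be quenched also stays visible. Impaired clearance could therefore account for the whole effect.

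We should expect both fold changes to overstate activity, and quite possibly to point the wrong way, rising while degradation falls. We can report them only as autophagosome accumulation. To measure flux, we treat vehicle and gypenoside cultures with and without saturating bafilomycin A1, around 100 nM for the final two to four hours, and compare the LC3-II increments it produces. A larger increment with gypenoside means more flux, while a smaller one despite high LC3-II means blocked clearance. Accumulating p62 and mostly yellow puncta with mCherry-GFP-LC3 would support a block.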